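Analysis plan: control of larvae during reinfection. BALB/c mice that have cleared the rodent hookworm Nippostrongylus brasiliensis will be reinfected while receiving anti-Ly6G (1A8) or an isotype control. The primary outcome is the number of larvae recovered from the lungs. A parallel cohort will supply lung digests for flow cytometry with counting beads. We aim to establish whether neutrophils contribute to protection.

We will count eosinophils in both groups before attributing any difference to neutrophils. In type 2-inflamed lungs, eosinophils can express Ly6G and be lost with 1A8, so demonstrating neutrophil depletion is insufficient.

Both populations will be gated without Ly6G, which injected antibody masks, and checked on cytospins. Eosinophils will be defined as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Because their Ly6G expression is documented in few models, we will measure it in reinfected controls against a fluorescence-minus-one sample.

Percent loss of eosinophils, neutrophils and CD4 T cells will be calculated from absolute numbers as 100 × (1 − treated count / isotype count).

If protection weakens with eosinophils preserved, we will infer a neutrophil contribution. If eosinophils decline, we will add anti-CCR3 and matched isotype groups, requiring intact neutrophils and eosinophil removal at least equal to that with 1A8. An effect confined to 1A8 will support neutrophils. Should both antibodies weaken protection, we will report the neutrophil role as unresolved, pending 1A8 treatment of eosinophil-deficient mice.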